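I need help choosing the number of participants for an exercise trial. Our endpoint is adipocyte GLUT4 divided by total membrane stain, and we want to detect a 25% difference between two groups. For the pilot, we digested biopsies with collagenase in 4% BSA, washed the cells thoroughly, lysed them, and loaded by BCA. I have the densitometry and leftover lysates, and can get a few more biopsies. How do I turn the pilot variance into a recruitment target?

Establish that the variance belongs to the cells before using it. Digestion albumin can persist through thorough washing and be measured as sample protein. A lysate whose protein is half albumin gives about half the proper GLUT4 ratio, so uneven carryover masquerades as variation between people. Antibody binding to albumin at 60–65 kDa may also have been scored as GLUT4, which runs near 54 kDa.

1. Probe the leftover lysates for BSA and see whether your quantified band tracks it.
2. Process one new biopsy in halves, with and without BSA, and compare yields. There is only slight evidence so far that omission costs no cells.
3. If recovery is adequate, repeat the pilot with albumin excluded from digestion onward, keeping three washes and immediate lysis. Use that protocol for the trial.
4. Calculate the standard deviation s of the natural logarithms of the new ratios. For 80% power at a two-sided 5% level, you need roughly 16s²/(ln 1.25)² participants per group, plus an allowance for dropout.

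Extra recruitment cannot compensate for measuring the wrong band.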